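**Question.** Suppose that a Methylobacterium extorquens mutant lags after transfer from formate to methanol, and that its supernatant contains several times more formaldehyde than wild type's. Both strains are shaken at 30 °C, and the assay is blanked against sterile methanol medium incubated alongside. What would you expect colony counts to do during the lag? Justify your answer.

**Model answer.** Formaldehyde contaminating the methanol can be dismissed, because the matched blank accounts for it.

However, the evidence describes the medium, and the prediction concerns conditions within the cells. Any leaky container can enrich its surroundings without being unusually full.

Reading this supernatant as internal buildup would lead us to predict death. If the mutant merely retains formaldehyde badly, that overstates its exposure and mistakes probable carbon loss for poisoning.

Counts could therefore fall or hold steady. A lagging mutant can release this much while keeping a normal internal pool and full viability. To distinguish the cases, inoculate both strains near OD600 0.2, and plate and pellet samples every two to three hours. Bead-beat each drained pellet from 5 mL, assay with Purpald, and divide the amount recovered by total cell volume. Internal excess with declining counts would support toxicity, whereas a normal pool with steady counts and high external formate would suggest carbon loss.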